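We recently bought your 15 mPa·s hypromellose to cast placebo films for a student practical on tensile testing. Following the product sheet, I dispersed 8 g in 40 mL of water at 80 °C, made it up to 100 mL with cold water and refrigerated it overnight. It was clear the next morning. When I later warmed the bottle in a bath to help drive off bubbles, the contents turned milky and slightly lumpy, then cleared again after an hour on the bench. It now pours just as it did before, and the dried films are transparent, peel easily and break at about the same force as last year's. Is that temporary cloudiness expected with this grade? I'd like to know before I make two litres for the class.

Yes, that's expected, and you can go ahead with the two litres. Hypromellose becomes less soluble on heating, so it clouds and forms soft gel lumps, often around 50 to 65 °C, then redissolves on cooling. Your unchanged pouring and film strength show that no harm was done.

For the class, disperse 160 g in 800 mL of water at 80 °C, make up to two litres with cold water and stir until cool. Allow a day or two in the fridge, since the larger volume chills more slowly.

Standing usually clears the bubbles too. If you use the bath, keep it below 40 °C, and let the solution reach room temperature before casting so that everyone's films have a similar thickness.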